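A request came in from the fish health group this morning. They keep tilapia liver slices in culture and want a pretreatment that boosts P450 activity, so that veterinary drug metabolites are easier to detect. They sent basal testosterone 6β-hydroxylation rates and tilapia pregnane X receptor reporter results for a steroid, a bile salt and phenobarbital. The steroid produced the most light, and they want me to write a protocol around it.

What they need is the most enzyme activity, and the brightest reporter response does not guarantee that. Liver tissue may metabolize steroids and bile salts before they have had their full effect. I also cannot exclude phenobarbital for want of a constitutive androstane receptor. Zebrafish hepatocytes lack it too, and there millimolar phenobarbital can outdo androstanol about twofold despite trailing in the reporter. The basis for this is narrow, the metabolic explanation is a guess, and tilapia slices need their own pilot.

I will keep all three candidates and spread doses around each reporter midpoint, allowing phenobarbital up to about 3 mM. I will start at 48 hours, with matched vehicle slices and viability measurements.

Next I will normalize 6β-hydroxylation to protein, fit Hill curves, and compare the upper plateaus. Sampling the medium for parent compound will show whether a poor performer is running out.

Finally, I will repeat the comparison with flurbiprofen 4-hydroxylation, because the winner can change with the substrate. The protocol will follow those slice results.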